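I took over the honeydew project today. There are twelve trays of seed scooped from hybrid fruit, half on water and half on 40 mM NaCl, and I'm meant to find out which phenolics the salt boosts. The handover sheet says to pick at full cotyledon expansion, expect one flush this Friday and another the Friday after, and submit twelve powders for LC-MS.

Twelve powders would mean mixing the flushes. But sprouts ready a week later could differ from the first lot by more than anything salt does, and might respond differently too. Mixing could bury an effect, or fake one if salt just makes more sprouts late.

So I need twenty-four powders, each with its dry mass recorded. I'll model salt, flush and their interaction, with tray random, and read the salt effect within each flush. There's little evidence on how cultivars vary, so I'll check the pattern in these samples.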